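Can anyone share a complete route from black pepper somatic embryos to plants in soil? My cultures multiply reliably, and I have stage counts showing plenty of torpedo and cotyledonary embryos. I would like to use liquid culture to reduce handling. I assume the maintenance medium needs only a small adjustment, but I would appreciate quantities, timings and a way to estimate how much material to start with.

The adjustment that matters is to replace all the sucrose with glucose at conversion. On 3% sucrose, pepper embryos convert respectably but keep proliferating, and the plantlets tend to be glassy and poorly rooted. Only about half are likely to survive, even if you root them on charcoal first. On 3% glucose, they develop heavy, branched taproots, and nearly all can survive going straight into pots.

1. Keep your multiplying cultures in the dark on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. Do not switch these, as 3% glucose inhibits multiplication.
2. Make full-strength liquid SH with 30 g/L glucose and no hormones. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.
3. Add roughly 50 mg of your torpedo to cotyledonary embryos to 50 mL in each 250 mL flask. Shake at about 25°C with 16 hours of light daily.
4. Give them fresh medium after 15 days.
5. After about 30 days, plant the green, thick-rooted ones in a 1:1 mix of sand and potting soil. Only those with poor roots need solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
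6. Keep moistened clear bags over the pots for 15 days, at about 25°C and 70% room humidity, on the same light cycle.

Avoid improvising with other sugars. Fructose gives thin roots, mixing it with glucose is worse than glucose alone, and maltose and sorbitol give sickly plantlets.

The evidence covers just two related varieties in one laboratory, and a greenhouse may be less forgiving. Before expanding, take at least three glucose flasks and three sucrose flasks through hardening, recording taproot thickness, branching and glassiness. Multiply the conversion fraction by the survival fraction for each, choose the better route, and divide your plant target by that yield to get your starting embryo number.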